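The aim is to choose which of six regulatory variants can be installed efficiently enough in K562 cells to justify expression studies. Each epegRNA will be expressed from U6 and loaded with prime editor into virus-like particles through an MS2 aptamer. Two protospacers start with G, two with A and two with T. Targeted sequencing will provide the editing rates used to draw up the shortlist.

Variants will be ranked only after their spacers have been chosen. Automatically prefixing G to the four A- or T-starting guides could depress some of their rates roughly three- to fivefold, causing us to discard workable variants.

All six will therefore default to native 20-nucleotide spacers, with constructs checked for any G introduced by software or cloning. Those four will also be built with G replacing the first base, and with G prefixed. Particles will be prepared identically in parallel and applied in a replicated, volume-matched dose series. The endpoint will be the proportion of aligned reads with the intended edit and no indels at 72 hours, at nonsaturating doses.

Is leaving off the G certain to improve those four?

No. A mismatched extra G lowers editing at some targets, but the size varies and has been measured at very few. Each site therefore needs its own comparison.

We will rank each variant by its best 20-nucleotide guide, using the prefixed guide only where its advantage exceeds replicate variability.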